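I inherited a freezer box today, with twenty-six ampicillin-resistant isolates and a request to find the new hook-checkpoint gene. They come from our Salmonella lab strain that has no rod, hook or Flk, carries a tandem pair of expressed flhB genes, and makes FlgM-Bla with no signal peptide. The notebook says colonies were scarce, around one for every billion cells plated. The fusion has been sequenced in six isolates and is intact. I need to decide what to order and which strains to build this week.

Resistance only tells me that Bla reached the periplasm. With the usual flhB mutants covered, perhaps half my box could be secY (prl) mutants sending an intact fusion through Sec. Those six clean sequences cannot exclude that, and neither could sequencing every flagellar regulator.

So my first construction is a fliP deletion in all twenty-six. Anything still resistant gets secY sequenced, plus a check for a flgA signal-peptide fusion where the reporter region is unread. My estimate of half has thin support, and this will give me the real split.

For those that turn sensitive, I'll order fliQ, fliP and fliR primers. A sluggish pore probably gives FliK time to flip FlhB without any rod, though that delay is only inferred. I'll remove fliK and put flk back in separate derivatives, expecting each to lose resistance. I'll also compare ampicillin MICs using FlgE-Bla and FliK-Bla in rodless strains. Low values would support a pore defect, while normal ones would leave it open. If one recessive allele dominates, I'll cover that gene and reselect.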